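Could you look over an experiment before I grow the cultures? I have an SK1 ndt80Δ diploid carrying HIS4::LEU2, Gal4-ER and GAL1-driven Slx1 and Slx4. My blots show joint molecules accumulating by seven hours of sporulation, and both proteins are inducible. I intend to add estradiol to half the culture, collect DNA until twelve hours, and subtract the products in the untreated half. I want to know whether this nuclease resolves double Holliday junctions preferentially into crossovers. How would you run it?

I would first rebuild the strain so that you can stop double-strand breaks before induction. Arrested ndt80Δ cells keep breaking their DNA, supplying young intermediates that mature into noncrossovers (NCOs). An induced nuclease probably cuts these too, so the induced half loses background NCOs that the untreated half still makes. Your subtraction would remove too much, and an unbiased enzyme could appear to make almost exclusively crossovers (COs).

1. Add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, so that rapamycin pulls an essential break-forming protein out of the nucleus. Keep Sgs1, which normal crossover-designated junctions need to form efficiently.
2. Sporulate until Zip1 staining shows full synapsis in 80–85% of cells, usually at seven hours. Split the culture into 1 µg/mL rapamycin and vehicle.
3. Wait about an hour for breaks to approach background. Establish this interval in a pilot: with rapamycin alone, junctions, COs and NCOs must all plateau, while NCOs should keep rising with vehicle. If there is no plateau, check depletion and induce later. Everything else depends on this step.
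4. At about eight hours, sample both cultures and split each into 4 µM β-estradiol and vehicle. Sample through twelve hours.
5. Measure junctions in psoralen-crosslinked DNA cut with XhoI. Two-dimensional gels should show mostly interhomolog double junctions, which should disappear as products appear. Measure COs and NCOs as percentages of lane signal after cutting with XhoI and NgoMIV.
6. Within the flask given both drugs, calculate (final CO − CO at induction) / (final NCO − NCO at induction). A value near one means unbiased resolution, and higher values mean CO bias.
7. Run Cdc5 inductions as controls, confirming comparable expression. Expect CO bias in mus81Δ and roughly 1:1 in mlh3Δ. Interpret slow, late NCOs cautiously, because Top3 can produce them without nuclease cleavage.

Duplicate cultures at this one hotspot can reveal a strong bias, but not a subtle one. The answer will describe what Slx1-Slx4 does to accumulated junctions, rather than its contribution to normal meiosis.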